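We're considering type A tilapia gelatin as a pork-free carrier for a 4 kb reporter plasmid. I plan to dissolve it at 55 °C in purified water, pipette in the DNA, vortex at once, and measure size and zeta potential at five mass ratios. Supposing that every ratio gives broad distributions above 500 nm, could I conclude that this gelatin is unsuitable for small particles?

Best answer: All five of your samples share one condition, which is that assembly happens at the temperature left over from dissolving. A screen cannot expose a handicap common to every tube. Leftover heat could be one, because it disorders polymer chains just when their structure may be needed for packing.

Porcine type A gelatin, which makes good particles, can itself give the result you describe when mixed with plasmid at 55 °C. Mixing at 37 °C roughly halves the diameter and improves uniformity. Melted helices are a possible, unproven reason. Tilapia gelatin may respond similarly, so you could be rejecting the fish for a fault in the procedure.

Dissolve hot, but cool the gelatin before adding DNA. About 37 °C suits porcine material, whereas fish gelatins generally lose their helices at lower temperatures, so yours needs its own screen. Equilibrate both solutions at 15, 23 or 37 °C, checking that the gelatin stays fluid, and keep 55 °C for comparison. Add 100 µg/mL plasmid to an equal volume of gelatin and vortex for a minute. Then repeat your ratios, from 20:1 to 100:1, at the best temperature, and judge the material only after it has been mixed cool.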